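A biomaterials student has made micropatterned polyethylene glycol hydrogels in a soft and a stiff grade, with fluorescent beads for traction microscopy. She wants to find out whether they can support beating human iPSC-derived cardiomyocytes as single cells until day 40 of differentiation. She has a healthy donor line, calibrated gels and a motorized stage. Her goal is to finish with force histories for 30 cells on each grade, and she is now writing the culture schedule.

**1. What should the cells be fed once they are purified, and why?**

Her default should be the same glucose-free lactate medium that purified them. It is tempting to regard that medium as starvation and restore glucose, and bigger, harder-pulling cells on day 20 would seem to justify doing so. However, the ranking can reverse. Glucose-fed cells tend to deteriorate and die sooner, especially on stiff substrates, whereas lactate-fed cells tend to hold their force or gain a little. Greater reliance on oxidative metabolism may be the reason. With glucose, she might reject a good material for a failure that the feed helped cause.

**2. What schedule should she write?**

Around day 12, she starts roughly four days of purification in glucose-free RPMI 1640 supplemented with 4 mM sodium DL-lactate, glutamine and B27 with insulin. Without any glucose interval, she replates around day 17 in this medium plus 5% KnockOut Serum Replacement and 5 µM Y-27632. Both extras come out after 24 hours, and fresh lactate medium goes on every second day through day 40. She logs cell locations and films them on days 20, 30 and 40, confirming that they keep time with 1 Hz stimulation.

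Her starting number is her target divided by expected retention. If about one cell in three lasts on the soft grade, she needs around 90. The stiff grade will probably require more.

**3. How can she tell whether the cells are really doing well?**

She should normalize each cell to its own day 20 force, take geometric means and show the fraction retained, since the disappearance of weak cells can resemble maturation. The feeding advice derives from limited work on polyacrylamide, and other labs have had mixed outcomes. She should first run both media on both grades to day 40, which will also give her realistic retention figures.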